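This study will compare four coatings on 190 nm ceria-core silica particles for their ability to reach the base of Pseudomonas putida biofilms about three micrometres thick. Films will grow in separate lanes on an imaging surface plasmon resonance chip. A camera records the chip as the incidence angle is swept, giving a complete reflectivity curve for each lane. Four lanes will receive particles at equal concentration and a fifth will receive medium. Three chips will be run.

The primary early outcome will be reflectivity at the dip minimum, R, which rises when particles scatter or absorb near the gold. Resonance angle, θ, will be secondary, because film loosening can lower it for roughly eight hours regardless of penetration.

Each lane's dip will be fitted locally, with automatic contrast scaling disabled to preserve depth. Injection, at t₀, will follow a plateau in both quantities. We will calculate ΔR = R(t) − R(t₀) and the corresponding Δθ, then subtract the medium lane. Coatings will be ranked by how far and how quickly ΔR rises, counting only sustained changes that exceed control and between-chip variation.

Recording will continue for 36 hours, and a late angle above baseline will count as supporting evidence. The waveguide feature will not be an outcome, since it can be weak and disappear during exposure.

Because this readout has had little testing across species and particles, and restructuring can also raise R, confocal stacks will verify particle depth in every lane.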